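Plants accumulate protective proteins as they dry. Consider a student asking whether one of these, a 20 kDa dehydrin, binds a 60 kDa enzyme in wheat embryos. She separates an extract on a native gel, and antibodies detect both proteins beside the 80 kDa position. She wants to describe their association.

Agreement with summed mass cannot establish binding. Small disordered proteins such as dehydrins may retard a complex greatly, or self-associate into an unrelated band. Run each purified component and the reconstituted pair beside the extract, then compare whole lanes. Human complex II illustrates the reasoning: where SDHA complexes containing disordered SDHAF4 migrate near 150 kDa, the 100 kDa band probably represents SDHA–SDHAF2 and separate SDHAF4 oligomers. Evidence differs among laboratories, so test each system directly. Membrane standards also need matching detergent and lipid, or spiking into extract, before a mismatch counts.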